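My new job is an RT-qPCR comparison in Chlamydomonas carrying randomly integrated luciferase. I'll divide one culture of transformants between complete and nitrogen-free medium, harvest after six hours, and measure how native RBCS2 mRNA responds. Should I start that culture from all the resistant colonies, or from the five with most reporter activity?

An unsorted mixture gives me pause, because a signal made by only a few members can disappear into background. That probably accounts for transgene mRNA differences going undetected in Chlamydomonas pools. Labs disagree on this, so for a luciferase transcript comparison I'd check the fraction expressing.

But the problem requires many cells that don't make the target. Mine is an abundant native transcript, made whether or not the reporter is active. There is no silent majority to remove, and picking bright clones would enrich for something irrelevant.

I'll use all the colonies, split the culture as planned, and repeat with independent cultures, normalising to a reference that is stable during nitrogen starvation.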